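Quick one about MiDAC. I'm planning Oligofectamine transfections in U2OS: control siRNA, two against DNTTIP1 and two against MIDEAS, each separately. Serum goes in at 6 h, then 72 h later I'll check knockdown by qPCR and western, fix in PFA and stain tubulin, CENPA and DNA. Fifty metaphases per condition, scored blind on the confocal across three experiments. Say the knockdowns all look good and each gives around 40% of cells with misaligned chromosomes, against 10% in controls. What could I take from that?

DNTTIP1 and MIDEAS together form the scaffold that holds HDAC1/2 in MiDAC, so depleting either should disable the complex. Each siRNA will also repress some unintended transcripts, mostly through its seed sequence, and mitosis is sensitive to that. But those targets depend on sequence. For off-target effects to explain your result, four different siRNAs would each have to hit something else that causes the same defect at about the same frequency. That is very unlikely, and the control siRNA accounts for the transfection itself.

So you could reasonably conclude that both proteins, and by strong inference MiDAC, are needed for normal chromosome alignment in U2OS cells. A rise from 10% to 40%, scored blind and seen in all three experiments, is well beyond counting noise at fifty metaphases per condition. Report each siRNA separately, with the experiment as the replicate.

The mechanism would still be open. Three days of depletion leaves time for changes in gene expression, so MiDAC could support alignment that way or by acting directly during mitosis.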